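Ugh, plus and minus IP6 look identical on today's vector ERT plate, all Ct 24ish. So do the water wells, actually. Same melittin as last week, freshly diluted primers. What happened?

Most likely your freshly diluted primers, or the water you diluted them in, picked up vector plasmid or old amplicon. Water wells at Ct 24 put the problem in the qPCR, and a contaminant shared by every well would hide anything weaker. This plate doesn't tell you whether IP6 worked, and your ERT samples may be fine.

If you use SYBR, check the melt curves first. A water peak matching the standards means contamination. A lower-melting peak suggests primer dimer, perhaps from a dilution slip, so remake the primers to give your usual final concentration, typically 200 to 400 nM. If unsure, run a water well on a 2 to 3% gel beside a standard, away from your setup bench. With a probe assay, dimers are very unlikely to explain it.

Next, redilute the primers from stock with unopened water, using filter tips and pipettes that never handle plasmid or PCR products. Wipe the bench with fresh 10% bleach, then water. Run a small plate of no-template triplicates comparing today's primers with the new dilution, both in fresh master mix and water, plus one standard. Include last week's dilution if any is left.

If only today's primers amplify, bin them along with the water used to make them. If everything is clean, discard the old master mix and water. If everything still comes up, suspect the primer stocks or probe and reorder. Meanwhile, a primer pair for another late region can get you an answer if the contaminant is amplicon, though plasmid would still amplify.

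Once the water wells are negative or above about Ct 35, rerun your saved samples, loading standards last. Check last week's plus-IP6 Ct too: if it was well below 24, that signal should have shown through today, so the ERT or extraction may also have underperformed. Running last week's DNA alongside will settle that. Freeze the clean primers in single-use aliquots.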